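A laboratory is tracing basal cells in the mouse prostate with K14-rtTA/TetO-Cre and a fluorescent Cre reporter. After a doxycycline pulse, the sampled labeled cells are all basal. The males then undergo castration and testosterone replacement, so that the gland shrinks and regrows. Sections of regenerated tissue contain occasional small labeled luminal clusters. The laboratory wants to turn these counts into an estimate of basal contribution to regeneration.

A labeled cluster either inherited its mark from the pulse or acquired it independently. For sparse clusters, the density in induced males is therefore T = C + M + G, where C represents conversion of pulse-labeled basal cells, M represents luminal cells marked during the pulse, and G represents recombination without doxycycline.

Equating T with C ignores G, which can change with physiological state. In the mammary gland, this driver can label luminal cells during pregnancy despite strictly basal labeling in virgins. That evidence is limited and does not establish leak in the prostate, so G must be measured.

Put never-induced males carrying every transgene through identical castration, replacement and collection. Their cluster density estimates G. Untreated males would miss any recombination peculiar to regrowth.

Count clusters per epithelial area in each mouse and subtract the group means, giving T − G = C + M. Calculate uncertainty with mice as replicates. Without an excess, the clusters do not support basal origin. An excess still includes M, so check whether nearly complete luminal labeling becomes diluted during regeneration, allowing for expansion of luminal cells that escaped labeling.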